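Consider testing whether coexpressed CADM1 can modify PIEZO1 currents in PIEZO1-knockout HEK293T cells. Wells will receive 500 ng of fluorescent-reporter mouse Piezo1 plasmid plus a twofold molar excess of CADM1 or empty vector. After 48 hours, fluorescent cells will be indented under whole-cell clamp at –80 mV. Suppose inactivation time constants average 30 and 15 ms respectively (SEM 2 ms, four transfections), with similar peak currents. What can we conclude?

The time constants differ by 15 ms, against a standard error of the difference of about 2.8 ms. That is roughly five standard errors, so the main question is whether something other than channel behaviour could double the decay time.

One possibility is inadequate voltage clamp or slow stimulation. With a rough series resistance of 5 MΩ and capacitance of 15 pF, the clamp time constant is about 0.075 ms, some 200 times faster than the quicker decay. A 1 nA current would produce about 5 mV of error, whereas doubling PIEZO1's inactivation time takes tens of millivolts of depolarisation. Similar peaks also mean similar errors in both groups. A typical indentation ramp lasts a few milliseconds and is common to both, while a hold of 150 ms covers five of the slower time constants.

Another possibility is that the extra CADM1 plasmid competes for expression machinery. Because it is roughly half the size of the Piezo1 plasmid, a twofold molar excess adds only around 500 ng, an ordinary load. Competition would mainly reduce channel number, and the similar peaks argue against much of that. Some fluorescent cells might lack CADM1, but they would shrink the difference. The knockout background excludes endogenous PIEZO1, and the 15 ms control value is typical of mouse PIEZO1 at this voltage.

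The supported conclusion is that coexpressed CADM1 slows PIEZO1 inactivation about twofold under these conditions, without an evident change in peak current. This implies roughly twice the charge transfer during the decaying phase of a sustained indentation. Whether CADM1 acts by binding the channel or through adhesion, the cytoskeleton or the membrane is a separate mechanistic question.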